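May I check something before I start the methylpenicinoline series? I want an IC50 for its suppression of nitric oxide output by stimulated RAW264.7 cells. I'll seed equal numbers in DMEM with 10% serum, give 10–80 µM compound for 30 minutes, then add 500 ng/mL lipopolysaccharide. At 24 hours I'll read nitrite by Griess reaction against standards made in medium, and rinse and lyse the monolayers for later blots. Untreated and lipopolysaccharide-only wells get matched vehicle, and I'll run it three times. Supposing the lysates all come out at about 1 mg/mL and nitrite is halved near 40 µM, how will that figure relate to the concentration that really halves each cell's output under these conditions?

The Griess reaction reports nitrite accumulated in the whole well, so it reflects both output per cell and the number of cells producing it. If methylpenicinoline did nothing to nitric oxide synthesis but killed cells or slowed their growth, nitrite could still halve. However, you would then expect much less protein from the treated wells, because dead RAW264.7 cells largely come away on rinsing. Your lysates all match, so, provided they were made in equal volumes and measured before any adjustment, that explanation fails. A difference small enough to hide in the protein assay, roughly 10 to 15%, could not account for a halving.

The compound could also consume nitrite or disturb colour development, which standards in plain medium would miss. It would have to remove about half the signal, though, while competing at 40 µM with Griess reagents in large excess, so I think that unlikely. A nitrite standard spiked with 80 µM compound would confirm this cheaply.

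Your figure should therefore be a good estimate of the concentration that halves average output per cell. Subtract the unstimulated baseline, fit against lipopolysaccharide alone, and report an IC50 of about 40 µM for 24-hour nitrite production in 10% serum. Normalising to protein should barely move it.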